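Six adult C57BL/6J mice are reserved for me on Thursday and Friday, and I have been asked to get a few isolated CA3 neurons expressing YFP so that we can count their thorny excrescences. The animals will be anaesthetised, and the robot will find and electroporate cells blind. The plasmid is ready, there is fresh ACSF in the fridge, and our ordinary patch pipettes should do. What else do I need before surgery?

I need a different pipette solution. The ACSF is tempting for a tip that stays extracellular, but in mouse visual and motor cortex it detects neurons and fails to label them, as does saline. I have no reason to gamble on it in hippocampus, because potassium gluconate internal solution gives labelled neurons in CA3 as well as in those cortical areas.

So Wednesday is for mixing 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, brought to pH 7.3 and 290 mOsm. I will keep all five components, since which of them matters is unsettled. The YFP plasmid should end up at 0.1–0.2 µg/µl and Alexa-594 at 250 µg/ml, and the mixture then goes through a 0.2 µm filter.

With ordinary pipettes and untuned pulses, I should expect roughly one labelled neuron per six penetrations. I will therefore make about six per mouse, some 200 µm apart, all with complete internal solution, and book the perfusions for five days after each surgery.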